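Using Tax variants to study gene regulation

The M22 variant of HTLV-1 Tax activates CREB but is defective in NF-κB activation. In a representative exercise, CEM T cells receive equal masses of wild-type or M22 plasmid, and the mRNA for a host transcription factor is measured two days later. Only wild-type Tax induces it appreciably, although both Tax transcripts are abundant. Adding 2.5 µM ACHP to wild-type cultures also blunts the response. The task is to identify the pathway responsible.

Equal plasmid and abundant message do not ensure equal Tax protein. T cells degrade Tax faster when NF-κB is inactive, and M22 may be barely detectable. ACHP can deplete wild-type Tax for the same reason. Both results could thus arise for a gene that merely needs plenty of Tax.

Begin by quantifying Tax on an unsaturated immunoblot of the cultures that provided the RNA. Published experience is inconsistent, so confirm any loss in your own cells.

If there is a loss, build a reference curve. Dilute the wild-type plasmid with empty vector, keeping the DNA mass fixed, until untreated cells span the Tax levels of the M22 and ACHP samples. Plot target fold change against protein. For each test sample, call its measured fold change O and the curve's value at its Tax level E. The retained induction is (O − 1)/(E − 1).

A value well under one implicates NF-κB beyond its support of Tax, whereas a value near one means that scarcity of Tax could account for the result. If equally scarce wild-type Tax hardly induces the gene, the comparison cannot identify the pathway.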